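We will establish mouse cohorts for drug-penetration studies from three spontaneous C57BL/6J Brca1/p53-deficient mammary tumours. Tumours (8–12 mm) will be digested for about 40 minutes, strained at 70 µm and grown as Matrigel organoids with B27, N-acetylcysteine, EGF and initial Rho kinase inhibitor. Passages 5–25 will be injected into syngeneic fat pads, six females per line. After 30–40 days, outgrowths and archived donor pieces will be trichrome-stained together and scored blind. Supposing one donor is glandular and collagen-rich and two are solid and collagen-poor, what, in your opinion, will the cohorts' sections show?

Organoid culture propagates a tumour's epithelial cells while its fibroblasts, vessels and immune cells are lost. The tendency to form glands or solid sheets resides largely in those epithelial cells, as do the signals that recruit fibroblasts and induce collagen. A syngeneic fat pad supplies fresh stroma for them to instruct.

Could digestion and up to 25 passages select cells that build a different tumour? That would require a variant with different differentiation or stromal signalling to take over the line. Some clonal drift is likely, but these are bulk cultures in a matrix that supports epithelial organisation, and the donor differences are gross ones. Losing the original stroma matters little, since 30–40 days allows it to be rebuilt and all three lines meet the same host environment.

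I therefore expect the cohorts to resemble their donors. The glandular line should give gland-forming tumours with abundant trichrome-positive collagen, and the other two should give solid sheets with sparse collagen. Amounts will vary among mice, but six per line, stained together and scored blind, should show the contrast clearly.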